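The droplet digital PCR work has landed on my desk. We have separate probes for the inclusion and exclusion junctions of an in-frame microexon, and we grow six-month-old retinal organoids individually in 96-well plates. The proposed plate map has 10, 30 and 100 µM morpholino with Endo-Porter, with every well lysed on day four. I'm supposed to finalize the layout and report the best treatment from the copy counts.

Precise counts on day four would still describe only the beginning of the response. Organoids this old can go on accumulating skipped transcripts for weeks after one low dose. This map would probably favor 100 µM, although I should expect cell damage to increase from roughly 25 µM.

I'll spend the wells on time instead. At 10 µM, half the treated wells get a single addition and half get one every week, with control oligo wells mirroring both. I'll lyse separate replicates on days 4, 14, 21 and 28, record each feed, and test the medium for lactate dehydrogenase. For each organoid, percent skipping is 100 × exclusion copies / (exclusion copies + inclusion copies).

For planning, one addition might reach around a third by the final harvest, and weekly additions might pass half. Those guides have little replication behind them, so I'll trust my own curve where it disagrees. I'll also reserve wells for week six. If skipping is low but still climbing, they get more time and further additions before I consider anything stronger.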